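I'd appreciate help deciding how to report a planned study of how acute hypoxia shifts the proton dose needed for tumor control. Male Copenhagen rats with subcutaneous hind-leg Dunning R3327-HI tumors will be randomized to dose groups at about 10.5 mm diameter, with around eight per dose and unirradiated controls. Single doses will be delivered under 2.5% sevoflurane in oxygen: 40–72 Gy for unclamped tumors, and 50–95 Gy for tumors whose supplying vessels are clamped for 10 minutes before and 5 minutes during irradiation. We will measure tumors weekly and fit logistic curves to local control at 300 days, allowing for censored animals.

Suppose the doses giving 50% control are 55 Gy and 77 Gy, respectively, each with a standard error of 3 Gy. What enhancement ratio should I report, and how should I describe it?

The ratio compares doses producing the same effect, so it is the clamped TCD50 divided by the unclamped TCD50: 77/55 = 1.40. The relative standard errors are about 3.9% and 5.5%. For independent groups, these combine in quadrature to 6.7%, giving a standard error of about 0.09.

Could injury from the clamp contribute to tumor control? It would have to kill a substantial share of clonogenic cells or leave vessels shut after release, which would lower the clamped TCD50 and shrink the ratio. That kind of damage generally takes hours of ischemia. Fifteen minutes is enough to exhaust the tumor's oxygen, but brief enough that perfusion should return promptly, and any effect should be negligible beside 50–95 Gy. The shift can reasonably be attributed to acute hypoxia.

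The description should name the reference condition. Unclamped tumors can contain hypoxic cells even during oxygen breathing, and those cells weigh heavily in the response to large single doses. A value below the roughly 2.5–3 expected between fully oxygenated and anoxic cells is therefore unsurprising.

I would report: "Acute clamp-induced hypoxia raised the single-dose proton TCD50 for local control at 300 days from 55 ± 3 Gy to 77 ± 3 Gy. The oxygen enhancement ratio, for clamped relative to unclamped tumors in oxygen-breathing rats, was 1.40 ± 0.09 (standard error; approximate 95% confidence interval, 1.2–1.6)."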